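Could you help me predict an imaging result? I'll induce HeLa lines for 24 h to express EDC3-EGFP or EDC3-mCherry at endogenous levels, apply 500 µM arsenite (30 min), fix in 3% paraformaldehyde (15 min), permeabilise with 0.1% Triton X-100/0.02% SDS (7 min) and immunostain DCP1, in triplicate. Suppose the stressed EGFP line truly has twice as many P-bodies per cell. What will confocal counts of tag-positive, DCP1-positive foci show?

Let's follow a P-body through the procedure and see whether anything could change the ratio. We have an object roughly 0.2–0.5 µm across, with perhaps five to twenty in a stressed cell. They are usually micrometres apart, against a confocal resolution of about 0.25 µm laterally and 0.7 µm axially. Doubling their number should therefore cause little merging, provided we count through whole-cell stacks.

Next we race fixation against disassembly. Components exchange over seconds to minutes, but losing whole arsenite-induced bodies generally takes tens of minutes. Our 3% paraformaldehyde is about 1 M formaldehyde, so it will not run out, and it enters in seconds and crosslinks substantially within minutes. Fixation can alter delicate condensates, but P-bodies are routinely preserved this way. The 0.02% SDS is about 0.7 mM, largely taken into Triton micelles, and arrives after crosslinking. Any modest loss should affect both lines similarly, whereas erasing our difference would require losing half the foci selectively in the EGFP line.

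Then we consider the tags. mCherry is roughly half as bright as EGFP and matures more slowly, but maturation takes about an hour or less against 24 hours of induction, so most of it is ready. Both proteins retain useful fluorescence after this fixation. With roughly tens to hundreds of tagged molecules per body, concentrated well above the cytoplasm, most bodies should be visible in either colour. We might miss a few of the faintest mCherry foci, which would nudge the ratio upward. Missing 10%, for example, turns 2.0 into 2.2. Counting DCP1 foci alone in the same images would reveal that.

We should therefore see about twice as many tag-positive, DCP1-positive foci per cell in the stressed EGFP line as in the mCherry line. Absolute counts may run slightly low, but the twofold difference should survive.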